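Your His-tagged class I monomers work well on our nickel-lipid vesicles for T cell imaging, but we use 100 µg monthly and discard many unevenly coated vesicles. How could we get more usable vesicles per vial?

I would fix vesicle uniformity first, then scale down the coating reaction, since much of your monomer probably never reaches a usable vesicle.

1. Make the lipid film uniform. Try 2 to 5 mol% DGS-NTA(Ni) in DOPC or POPC, mixed well, spread thinly and dried under vacuum for an hour. A trace of lipid dye reveals multilamellar vesicles and phase separation.
2. Clean up before coating. Settle sucrose-filled giant vesicles through osmotically matched glucose buffer to remove small vesicles and debris that soak up protein.
3. Remove aggregates by spinning the monomer at 16,000 g for 10 minutes at 4 °C. Freeze single-use aliquots at −80 °C.
4. Titrate 10, 30 and 100 nM monomer in 50 µL, using low-binding tubes and EDTA-free buffer. At 100 nM, that takes only about 0.25 µg.
5. Add vesicles to prediluted protein, mix gently and incubate for 30 to 60 minutes. Wash, and use them the same day.
6. Keep coated vesicles dilute. Refolded, labeled class I can bind itself and collect where vesicles touch, even in batches that T cells recognize well.

To locate the problem, look at the patches before adding cells. Seams brighter than both free rims added together suggest self-binding, so dilute further. For patches on isolated vesicles, coat one aliquot with His-GFP. If that is uneven too, work on the lipids. If only the monomer is patchy, suspect aggregation. Choose the lowest dose that gives even rims and your usual T cell response.

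If you don't need a deformable membrane, bilayers on 5 µm silica beads coat more uniformly with little waste.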